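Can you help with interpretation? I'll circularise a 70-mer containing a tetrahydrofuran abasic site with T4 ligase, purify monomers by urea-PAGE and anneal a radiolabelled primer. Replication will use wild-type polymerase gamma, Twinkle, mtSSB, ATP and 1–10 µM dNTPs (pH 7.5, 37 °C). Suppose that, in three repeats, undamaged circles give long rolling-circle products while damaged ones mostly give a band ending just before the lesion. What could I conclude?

My first thought is whether the polymerase could be running off a broken template, since a break at the lesion would give nearly the same band as a stall. However, urea-PAGE separates closed single-stranded circles from linear 70-mers, so unligated or already broken molecules should largely be removed. Random damage afterwards would give scattered endpoints and affect the undamaged circles too.

To mislead me, then, most circles would have to be cut specifically at the lesion after purification. A natural abasic site can break by beta-elimination, but tetrahydrofuran lacks the aldehyde needed for that chemistry and is stable at pH 7.5 and 37 °C. It also resists lyase activity. Cleavage would need a substantial AP endonuclease contaminant, which I have no reason to expect with purified proteins. Nicking is therefore an unlikely explanation.

I also wonder how much the conditions shape the stop. Wild-type polymerase gamma proofreads, so at 1–10 µM dNTPs it may repeatedly insert a nucleotide opposite the lesion and remove it, leaving a product that ends one position earlier. That is still real blockage, but the band cannot distinguish failed insertion from insertion followed by excision, and higher dNTPs might permit more bypass.

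I would conclude that a tetrahydrofuran abasic site is a strong block to wild-type polymerase gamma at these dNTP concentrations, even with Twinkle and mtSSB present. The long products on undamaged circles show that the machinery works, and the position of the stop ties the failure to the lesion. Any longer products would suggest limited bypass. Because the polymerase first meets the lesion while copying the single-stranded circle, before unwinding is needed, I would describe this as polymerase stalling and make no claim that Twinkle itself is blocked.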